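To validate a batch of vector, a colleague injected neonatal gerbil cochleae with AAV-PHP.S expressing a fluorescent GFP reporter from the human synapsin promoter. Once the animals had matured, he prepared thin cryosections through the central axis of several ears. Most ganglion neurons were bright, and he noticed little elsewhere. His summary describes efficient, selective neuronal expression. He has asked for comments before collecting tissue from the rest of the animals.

Cut the remaining cochleae perpendicular to the modiolus, in sections 220 µm thick. Each useful section will then contain a row of inner hair cells and the neurons supplying it. The present sections cross that row, leaving too few cells to support the word "selective". Nor does the promoter support it, as this combination can label a majority of inner hair cells in neonates. High local dose is a possible reason.

The revised procedure should run as follows.

1. Collect both ears, and include untreated animals, since the uninjected side may also express. Allow one hour in 3.7% formaldehyde and a week in 0.12 M EDTA.
2. Section in the plane described, with the vibratome advancing at 0.02 mm/s and an amplitude of 0.6 mm. Select one section with both cell types from every turn.
3. Block with 16% goat serum and 0.6% Triton for two hours.
4. Apply chicken anti-GFP (1:500), guinea pig anti-parvalbumin (1:200) and rabbit anti-calretinin (1:500) for three days at 4°C. Parvalbumin identifies ganglion neurons, while calretinin marks inner hair cells and some neurons.
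5. Give the secondaries two days, then clear and mount in a medium such as FOCM.
6. Image 30 µm depths at 40×, spacing planes by 1 µm for neurons and 3 µm for hair cells.
7. Tally all cells and labelled cells, per ganglion volume or per 100 µm of row. A labelled hair cell must exceed the non-neural background mean by two standard deviations.

The word "efficient" also needs support, because a depleted ganglion can still have a high labelled fraction. For each population, he should report survival (total/control density), transduction among survivors (positive/total density) and yield (positive/control density).

Evidence for hair cell labelling covers few animals and a single titre, so his own counts should decide the wording. Any claim about outer hair cells or glia requires further markers.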